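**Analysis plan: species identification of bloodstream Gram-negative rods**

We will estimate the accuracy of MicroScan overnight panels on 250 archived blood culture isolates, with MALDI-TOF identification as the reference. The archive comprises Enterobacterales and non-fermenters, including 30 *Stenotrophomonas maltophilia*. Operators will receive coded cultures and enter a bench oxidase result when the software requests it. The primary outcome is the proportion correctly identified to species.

**Rationale.** Oxidase readings for *S. maltophilia* can differ by product. Because oxidase contributes to the biotype code, a positive entry can produce another non-fermenter's name even when all wells are right. Standard controls react too clearly to reveal this.

**Procedure.**

1. We will obtain oxidase products from two manufacturers before running any panels.
2. Both will be tested on *Pseudomonas aeruginosa*, *Escherichia coli* and at least ten confirmed *S. maltophilia* from outside the archive. This is the essential check, and one strain could easily miss the problem. Paired tests will use the same overnight blood agar culture, each read at its specified time.
3. The product that detects positive controls while reading *S. maltophilia* as negative will be preferred. A discordant isolate, if found, will be saved for checking new lots.
4. If we must use a product that gives unexpected positives, all its positives will be confirmed with the other, preserving blinding. Repetition with the same product would not expose its bias.
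5. Both readings will be recorded, and the better-verified product will govern the entry. Positives on both will be retained, because some strains are truly positive. The reference identification will never determine an entry.
6. Misidentified non-fermenters will be checked with the second product before any panel is repeated. We will recalculate the biotype, changing only oxidase. Recovery of the reference species at a probability of at least 85% will count as an oxidase-driven error.

**Reporting.** We will state products, lots and accuracy before and after retesting, listing oxidase-driven and panel errors separately. Accuracy lost equals the species' share multiplied by its oxidase-driven misidentification rate. With our 12% share, a hypothetical rate of one in four would cost three percentage points.

**Limitations.** These precautions rest on little evidence and are not a validated protocol, and the cause of the discrepancy is unknown. We will therefore report our own disagreement rate.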